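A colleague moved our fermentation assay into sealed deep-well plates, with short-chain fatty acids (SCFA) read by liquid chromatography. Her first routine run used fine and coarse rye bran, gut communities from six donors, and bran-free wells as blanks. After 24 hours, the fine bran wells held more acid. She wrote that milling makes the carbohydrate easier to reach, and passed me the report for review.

Add wells containing inert beads and dissolved sugar before accepting that explanation. Particles that feed nothing can modestly raise SCFA, finer ones more so, even after 24 hours in 5% glucose. Her blanks lack both bran nutrients and particles, so they cannot separate the two.

She should match washed beads to both bran sizes and use several masses from 0 to 500 mg per 2 mL, keeping the same donors. Bead wells and bead-free wells need identical glucose, because starved communities make too little acid to reveal an effect. I would run 5% and a level giving roughly the bran's yield.

Next, she should fit SCFA ~ bead size + bead mass + (1 | donor), then compare the fine-minus-coarse gaps for beads and bran at similar surface area. Any subtraction is approximate. Sterile-well pH readings and a second bead material would help expose alkali leaching from glass.

The matching and leaching checks are untested precautions, and findings differ between laboratories, so her own plates must show whether the conclusion needs softening.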